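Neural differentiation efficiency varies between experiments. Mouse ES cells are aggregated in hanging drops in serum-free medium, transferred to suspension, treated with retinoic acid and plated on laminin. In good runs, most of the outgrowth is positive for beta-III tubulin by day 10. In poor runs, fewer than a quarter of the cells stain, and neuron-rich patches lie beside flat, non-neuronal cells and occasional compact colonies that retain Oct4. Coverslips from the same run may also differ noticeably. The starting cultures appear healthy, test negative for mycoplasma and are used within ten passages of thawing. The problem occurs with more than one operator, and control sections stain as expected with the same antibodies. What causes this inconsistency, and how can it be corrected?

The likeliest cause is uneven exit from pluripotency, given the surviving Oct4 colonies. Healthy-looking cultures can differ in state, so standardise density and passage timing, remove any feeders and wash out LIF and 2i thoroughly. Cells from 2i may need an extra day before retinoic acid.

Next comes variable aggregate size. If your medium is N2B27, each drop may form several unequal aggregates, so inspect about ten before pooling. Aggregates also fuse in suspension. Seed 500 to 1,000 single cells per low-attachment U-bottom well, confirm one aggregate per well at 48 hours and keep them separate. Retinoic acid also degrades, so use light-protected, single-use aliquots, typically at 1 micromolar, renewed every two days.

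To distinguish these, measure aggregates and stain for Oct4 and Nanog just before treatment, then compare old and fresh retinoic acid.

To even out coverslips, dissociate pooled aggregates and plate equal numbers on polyornithine and laminin. If variation persists, compare supplement lots.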